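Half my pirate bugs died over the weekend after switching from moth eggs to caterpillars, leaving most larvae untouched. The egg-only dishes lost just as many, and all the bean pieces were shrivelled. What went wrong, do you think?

They most likely dried out. Equal losses in the egg-only dishes argue against the diet switch, and the shrivelled beans suggest their water source failed. The larvae were probably left because the bugs were already weak or dead.

The other good candidate is weekend overheating, which would both kill bugs and shrivel beans. Leave a temperature and humidity logger beside the dishes over a weekend, since building ventilation often changes then. Aim for about 25°C and 60 to 70% humidity. Low humidity at normal temperature points to drying, while peaks in the mid-thirties mean checking the thermostat, lamps or direct sun.

Give the survivors fresh beans and moth eggs today. For the next run, use whole pods or longer pieces with the cut ends wrapped in Parafilm, and add a small water tube plugged firmly with cotton. Keep dishes away from the fan, with a tray of water nearby, but avoid condensation, which traps small bugs. Try a few dishes this way from Friday to Monday first. If the beans still shrivel, use a loosely covered box with damp towel inside, or add a Sunday change.

If bugs die despite plump beans and steady temperatures, try washed organic beans in case of insecticide residue. Restart the comparison with fresh young adults, because the survivors have been stressed.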